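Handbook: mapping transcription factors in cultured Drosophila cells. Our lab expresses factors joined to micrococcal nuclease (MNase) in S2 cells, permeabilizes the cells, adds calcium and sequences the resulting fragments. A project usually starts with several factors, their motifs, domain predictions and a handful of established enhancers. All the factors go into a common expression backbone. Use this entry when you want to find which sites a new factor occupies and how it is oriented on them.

1. Build the backbone with a linker of about 33 mostly hydrophilic residues. Place eight vector-encoded residues, 3×FLAG and a few joining residues between factor and MNase. This choice matters most, because cutting back to eight need not improve resolution and can leave no cleavage, probably for lack of reach.

2. Seek direction by tagging the terminus nearest the bound DNA. An intervening tail or domain can allow cuts on both sides, in which case consider the opposite end.

3. Pilot every factor. These defaults come from a few yeast proteins, with little evidence on switching ends and with linker length and composition confounded. Run any shorter linker beside the long one. Lengthen the linker of an expressed but inactive fusion before declaring that it does not bind.

4. Stop the main digest at about 30 seconds, and use it for both sites and orientation. Restrict orientation analysis to motif matches with p < 0.001, as weaker matches may show no asymmetry.

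5. Confirm poor-motif peaks from any 20-minute digest with an independent assay. Their meaning is disputed, and free MNase cannot exclude stray cutting in open chromatin near true sites. Also apply the identical motif search and alignment to random positions, then compare DNA shape and distance to strong sites. Random-like shape and clustering near strong sites are grounds for caution.

6. Orient sites by motif strand and average fragment ends at each base in 100 bp windows. Calculate normalized signal as counts × genome size ÷ mapped fragments. Subtract equally normalized free nuclear MNase to account for background cutting.

7. Verify enrichment at established sites over random regions before comparing flanks. Severalfold to tens of fold is a rough guide from yeast. Cutting on one side indicates orientation, whereas cutting on both leaves it unresolved. Cleavage within a two-part motif may reflect its exposed spacer.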